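Anyone tracing lipid synthesis with labelled galactose would naturally lower the medium's glucose, to avoid diluting the label. Yet fibroblasts reportedly incorporate much less label that way. They burn galactose poorly, and probably need glucose to power and supply the synthesis being measured.

Plain agar seems an equally sensible arena for testing whether fly larvae avoid food containing Erwinia bacteria. But larvae stay on that food, although they leave it on nutrient agar, probably because the bacteria need fresh nutrients to make repellents. In both cases, simplifying the background weakens the response.

**Exercise**

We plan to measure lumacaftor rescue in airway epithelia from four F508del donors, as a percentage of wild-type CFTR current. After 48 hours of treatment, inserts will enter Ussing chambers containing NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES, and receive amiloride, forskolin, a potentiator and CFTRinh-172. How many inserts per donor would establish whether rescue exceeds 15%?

**Solution**

The bath is another stripped-down background, and if it omits something that the measured process needs, every replicate will read low together. The rescued channel corresponds to lipid synthesis or repellent production, and the missing supply is phosphate. A rescue of 25% could read about 10%, and more inserts would only make the wrong verdict more convincing. Better feeding beforehand won't help, since phosphate in the culture medium gives no protection. It probably helps the mutant channel open during the recording.

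Phosphate-free baths lower lumacaftor-rescued airway current about 2.5-fold while sparing wild-type, so the percentage keeps the error. Fix the bath before choosing a sample size. Add 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ to both sides, reducing KCl to allow for 4.9 mM potassium. Retain apical sodium, which the effect requires. Then pilot corrected, vehicle and wild-type inserts in this solution, and calculate the number needed from the scatter of their inhibitor-sensitive currents.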